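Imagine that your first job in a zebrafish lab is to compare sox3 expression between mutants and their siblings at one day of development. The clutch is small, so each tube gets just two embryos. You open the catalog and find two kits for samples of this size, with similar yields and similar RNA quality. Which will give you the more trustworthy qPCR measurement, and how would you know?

Ask which leaves less genomic DNA, because DNA inflates apparent expression. Surprisingly, RNeasy Plus Micro's gDNA Eliminator column removes almost all of it here, whereas RNAqueous Micro's DNase leaves more, and some can withstand further digestion. The evidence is modest, so start with RNeasy and check. Skip reverse transcription and amplify 2 ng of RNA, with water controls, using genomic primers for a reference gene and a multicopy repeat. Why the repeat? Its many copies betray DNA that one gene overlooks. If it alone appears faintly, you have traces. If both appear, digest and test again.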